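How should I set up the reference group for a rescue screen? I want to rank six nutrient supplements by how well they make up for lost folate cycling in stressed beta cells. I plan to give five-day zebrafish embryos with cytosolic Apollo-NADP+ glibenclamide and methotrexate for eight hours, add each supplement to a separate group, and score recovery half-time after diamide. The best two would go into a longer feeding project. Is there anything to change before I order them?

Change the methotrexate schedule and the score, or you will have no deficit to rescue. In these embryos, methotrexate during the last hour of an eight-hour stress lowers the NADPH/NADP+ recovery plateau. Giving it throughout removes that drop. Even late addition has no detectable effect on half-time, so your ranking would reflect something else.

Give 20 µM glibenclamide for the full eight hours, adding 50 µM methotrexate or vehicle at hour seven. Use 10 to 15 fish per group and stagger them to keep both intervals exact. Run each supplement with and without methotrexate, alongside an unsupplemented pair.

Record five minutes of baseline, five in 10 mM diamide and ten of washout. Fit the phases separately, leaving the final level free. Calculate the anisotropy shift, r(20 min) − r(5 min), which methotrexate makes more negative. Check that the diamide drops have similar depth and speed, and compare raw baselines so that a resting change does not pass for rescue.

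Report half-time too, but rank the supplements by how much they close the plateau gap between methotrexate and vehicle.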